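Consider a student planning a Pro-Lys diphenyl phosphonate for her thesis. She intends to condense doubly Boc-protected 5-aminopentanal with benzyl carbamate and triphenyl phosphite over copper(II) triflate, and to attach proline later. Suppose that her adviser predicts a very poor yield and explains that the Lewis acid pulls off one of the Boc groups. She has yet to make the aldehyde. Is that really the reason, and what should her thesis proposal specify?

The prediction is sound, but the explanation is only a possibility. This aldehyde gives no more than about 5% in the Lewis acid-catalysed Birum-Oleksyszyn condensation. Removal of a Boc group has not been demonstrated, and impure aldehyde, another kind of degradation or unsuitable conditions could also be responsible.

The practical remedy does not depend on settling the matter. The student should use 5-azidopentanal, for which roughly 60–70% is a reasonable planning figure. It is prepared by treating 5-bromopentan-1-ol with aqueous sodium azide and oxidising the product with Dess-Martin periodinane. Inorganic azide must be washed away before contact with dichloromethane, acid or copper. Small organic azides are potentially explosive and are handled in small amounts, behind a shield, without distillation.

Condensation requires catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Once proline is attached, the side-chain amine can be released with polymer-supported triphenylphosphine in THF and water over 72 hours, beginning with a pilot to confirm that both phenyl esters survive. Her proposal should therefore specify the azide route.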